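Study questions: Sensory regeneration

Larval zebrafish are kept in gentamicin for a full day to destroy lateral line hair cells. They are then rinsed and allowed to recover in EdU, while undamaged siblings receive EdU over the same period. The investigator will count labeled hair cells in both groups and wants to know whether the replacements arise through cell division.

**1. If hair cells return but both groups are equally labeled, was division unnecessary?**

That does not follow. Proliferation peaks around 12 to 21 hours after acute injury, so precursors probably passed through S phase before EdU arrived. Their daughters can remain unlabeled however long the pulse lasts, while controls gain labeled cells by growing.

**2. How should the experiment be run?**

Supply the label while the damage is happening. At 4 days post fertilization, combine 500 µM EdU with 200 µM gentamicin for 24 hours, omitting gentamicin for controls. Fix some larvae at washout and the others after 48 hours in plain medium. Count cells carrying both EdU and a hair cell marker in the same neuromasts, averaging per animal. Measure regrowth as final hair cell number minus the group's washout mean.

**3. How certain is the reasoning, and how could you test it?**

It rests on a single qualitative report and an inference from kinetics. Compare pulses before washout, after it and spanning both, asking which ones separate injured larvae from matched controls.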